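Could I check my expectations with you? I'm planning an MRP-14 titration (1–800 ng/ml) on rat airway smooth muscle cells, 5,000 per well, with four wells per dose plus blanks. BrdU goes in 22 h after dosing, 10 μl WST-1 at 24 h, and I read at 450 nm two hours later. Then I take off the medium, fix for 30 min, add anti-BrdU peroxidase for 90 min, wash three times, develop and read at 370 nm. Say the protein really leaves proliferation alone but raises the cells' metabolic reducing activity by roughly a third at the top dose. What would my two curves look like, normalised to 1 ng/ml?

If I imagine getting a wrong answer despite clean blanks, the step I'd suspect is the overlap, since WST-1 is present for half the BrdU pulse and cell-free wells can't reveal its effects on cells. Its electron mediator draws on cellular reducing power and might slow DNA synthesis. But every well gets the same exposure, so a uniform slowdown cancels on normalisation. To bend the curve, the extra third of reducing activity would have to cause substantial extra inhibition within two hours, with half the labelling already done. That seems unlikely under ordinary WST-1 conditions.

Could leftover formazan inflate the 370 nm reading instead? It is water-soluble, and medium removal, fixation and three washes should leave far too little to matter. Nor do I see a reason for it to hinder antibody binding to BrdU.

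So I'd expect the curves to separate. Blank-corrected WST-1 should rise from 1.0 at 1 ng/ml to roughly 1.3 at 800 ng/ml, with the shape depending on MRP-14's potency, while BrdU stays near 1.0 throughout. I'd read that as increased reducing activity with unchanged DNA synthesis, which WST-1 alone could have led you to mistake for proliferation.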